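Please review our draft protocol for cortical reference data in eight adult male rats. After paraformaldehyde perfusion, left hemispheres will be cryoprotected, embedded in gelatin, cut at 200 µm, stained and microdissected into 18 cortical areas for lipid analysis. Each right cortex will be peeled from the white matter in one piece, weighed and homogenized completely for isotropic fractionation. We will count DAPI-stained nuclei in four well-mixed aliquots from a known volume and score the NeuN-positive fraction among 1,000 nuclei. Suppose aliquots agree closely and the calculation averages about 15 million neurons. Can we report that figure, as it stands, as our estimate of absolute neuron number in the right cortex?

The estimate is the concentration of nuclei multiplied by the suspension volume and the NeuN-positive fraction. It is an absolute count provided that the whole structure enters the suspension, the nuclei survive, and the samples are representative.

Gelatin embedding, sectioning and microdissection could all lose material or interfere with homogenization, but they apply only to the left hemispheres. Each right cortex is removed in one piece and homogenized completely, so there is no extrapolation from selected areas and regional differences in density are averaged out. Shrinkage changes tissue volume without changing the number of nuclei. A little adherent white matter would add mainly non-neuronal nuclei, raising the total and lowering the NeuN fraction while leaving their product essentially unchanged.

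Agreement between aliquots shows good mixing, although it cannot by itself show complete recovery. Recovery rests on fixation, which makes nuclei robust enough to withstand homogenization, and paraformaldehyde-fixed tissue is the normal starting material for this method. Very prolonged fixation can weaken NeuN staining, but none is described. The major NeuN-negative populations, such as Purkinje and mitral cells, lie outside the cortex, making NeuN an appropriate marker here.

Sampling error is also modest. If roughly 40% of nuclei are neuronal, scoring 1,000 gives a standard error of about 1.5 percentage points, or 4% of the neuron estimate per animal, and that contribution shrinks to about 1.4% across eight rats. The result also fits the recalled figure of roughly 30 million neurons for both rat cortices together, although the argument does not depend on that comparison.

None of these concerns presents a material risk of bias beyond the ordinary limits of the method. The protocol can go ahead as drafted, and about 15 million can be reported, with the usual between-animal spread, as the estimated absolute neuron number in the right cortex.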